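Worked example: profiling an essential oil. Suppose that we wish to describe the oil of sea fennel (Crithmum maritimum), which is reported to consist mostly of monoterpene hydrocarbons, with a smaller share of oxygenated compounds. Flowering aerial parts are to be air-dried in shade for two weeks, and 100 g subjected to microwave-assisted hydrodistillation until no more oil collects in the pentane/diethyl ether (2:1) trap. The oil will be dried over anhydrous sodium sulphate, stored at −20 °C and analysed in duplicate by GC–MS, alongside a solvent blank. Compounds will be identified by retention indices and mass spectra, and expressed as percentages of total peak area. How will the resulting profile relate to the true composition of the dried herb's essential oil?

In microwave-assisted hydrodistillation, microwaves heat the water in and around the plant tissue, helping to rupture the secretory canals that hold the oil. Volatile compounds travel with the steam, condense and dissolve in the solvent trap, while sugars, salts and most pigments stay behind. An essential oil is by definition this distillable fraction. Continuing until no more collects allows the slower, heavier constituents to come over, and drying and freezing the oil limit later change.

Gas chromatography then separates the constituents. Many monoterpenes have nearly identical mass spectra, but their retention indices usually distinguish them, so the two criteria together give dependable identifications. The blank reveals any peaks contributed by the solvents.

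One might wonder about the two weeks of drying, since monoterpene hydrocarbons are volatile and some will escape. That would matter if we wanted to describe the living plant. Here the subject is the dried herb, so whatever changed during drying is already part of the material being described. Evaporation of the trap solvents need not cost us those compounds either, as pentane and ether boil near 35 °C, whereas the common monoterpenes boil above about 150 °C.

The profile should therefore be a good representation of the dried herb's essential oil. If this batch resembles the reported material, it will be dominated by monoterpene hydrocarbons, probably including limonene, γ-terpinene and sabinene, with a smaller oxygenated fraction. The figures are relative peak areas, which approximate mass proportions because detector response varies somewhat between compounds. They will reliably separate major from minor constituents, and the duplicate runs will show how repeatable the measurement is. We can report the identified compounds, their retention indices and mean area percentages, and the totals for each chemical class as the composition of this batch's oil.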